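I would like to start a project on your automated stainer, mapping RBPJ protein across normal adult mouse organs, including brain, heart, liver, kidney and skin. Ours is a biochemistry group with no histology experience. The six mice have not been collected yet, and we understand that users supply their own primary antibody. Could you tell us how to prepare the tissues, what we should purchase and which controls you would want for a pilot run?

I would use formalin-fixed paraffin sections with DAB detection, piloting on two mice before collecting the other four.

1. Buy rabbit monoclonal anti-RBPJ D10A4 (Cell Signaling Technology, listed as RBPSUH), 10% neutral buffered formalin, PBS, ethanol and cassettes. A 100 µl vial will cover the pilot. Avoid rat clone T6709, which can track Notch activation rather than total RBPJ and leave normal heart nearly blank. This may not hold everywhere, so check it against D10A4 before any substitution. Check with us before buying detection reagents, which are specific to the instrument.
2. Book processing, embedding and sectioning before collection, and arrange help with the first dissection.
3. Collect promptly, ideally after PBS perfusion to clear the blood. Cut organs into 3 to 4 mm slices, lay shaved skin flat on card and label cassettes in pencil, since solvents remove ink.
4. Fix in 20 volumes of formalin for 24 hours at room temperature, then transfer to 70% ethanol. Keep timing identical, because fixation differences can mimic expression differences.
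5. Request ten freshly cut 4 µm sections per block on charged slides, plus an H&E. We would compare pH 6 and pH 9 retrieval at 1:100, 1:400 and 1:1,000.
6. Include no-primary and matched rabbit IgG controls for each organ, with embryo or spleen as a positive. Borrowed conditional Rbpj knockout tissue is the best specificity control.

With D10A4, expect widespread nuclear staining of varying intensity, which does not indicate Notch activity. Snap-freeze a piece of each organ too, so you can check surprises by western blot.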